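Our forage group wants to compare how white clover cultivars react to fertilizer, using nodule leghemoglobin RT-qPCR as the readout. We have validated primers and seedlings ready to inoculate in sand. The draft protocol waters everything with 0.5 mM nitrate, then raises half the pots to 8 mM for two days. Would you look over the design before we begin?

Low-nitrate pots are customary controls because they nodulate normally, but their leghemoglobin transcripts may already be depressed. In Lotus, expect two days at 0.5 mM to cost a third or more. Clover may differ, so check each cultivar.

Establish the inoculated seedlings without nitrogen, then apply 0, 0.5 or 8 mM KNO₃ for two days, with KCl as a salt check. Sample at the same age and express everything relative to 0 mM. Wherever 0.5 mM halves a transcript, using it as the control would also halve the apparent fold repression.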